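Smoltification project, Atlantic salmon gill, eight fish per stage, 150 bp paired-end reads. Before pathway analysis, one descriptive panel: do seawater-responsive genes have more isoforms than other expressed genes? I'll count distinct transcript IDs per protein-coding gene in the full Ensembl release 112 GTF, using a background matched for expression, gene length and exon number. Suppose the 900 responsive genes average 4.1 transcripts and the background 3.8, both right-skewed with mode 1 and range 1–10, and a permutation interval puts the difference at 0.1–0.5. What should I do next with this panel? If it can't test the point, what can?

Between the isoforms a gill makes and my count lie the tissues sampled for annotation, the rules deciding which transcript models are kept, and my own parsing. My reads only choose the genes. At best, then, the panel describes annotated transcripts, which is acceptable provided genes with more isoforms can actually receive higher counts.

Long, highly expressed genes with many exons accumulate more models, but I've matched for those properties. Salmon's retained duplicates make some genes non-independent, which could narrow the interval somewhat, though that alone wouldn't sink a modest descriptive comparison.

The range is harder to explain. With a mode of one and a mean near four, I would expect a long tail. As a rough guide, a geometric distribution with that mean puts between five and six percent of genes above ten, or about fifty of my 900. I have none, and the background stops at exactly the same round number. Splicing has no reason to do that. It looks like a ceiling, either in how the annotation retained models or in my counting and filtering, although the summaries can't tell me which. If complex genes are clipped at ten or dropped, I've lost the part of the distribution where the groups might differ most. The 0.3 difference could then misstate the real one, and permuting the same limited counts cannot reveal that, however cleanly the interval excludes zero.

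I think an artificial limit is likely, though unproven, so I'll hold the panel and tabulate transcripts per protein-coding gene directly from the untouched GTF, looking for values above ten and a pile-up at ten. If the tail exists, I'll find where I lost it and repeat the matched comparison. If the annotation itself stops there, I'll replace those counts with isoforms assembled from my paired-end gill reads, using identical support thresholds for both groups. The pathway analysis doesn't depend on this and can start meanwhile.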